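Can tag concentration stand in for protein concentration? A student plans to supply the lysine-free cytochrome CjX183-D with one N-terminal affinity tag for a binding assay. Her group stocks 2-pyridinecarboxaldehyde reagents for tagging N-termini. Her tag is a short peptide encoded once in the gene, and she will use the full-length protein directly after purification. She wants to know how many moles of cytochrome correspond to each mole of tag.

The usual calculation equates tags with proteins, which fails if molecules carry different numbers of tags. With fractions f₁ and f₂ bearing one and two tags, total tag T and total protein P obey T = P(f₁ + 2f₂).

That matters when CjX183-D is labeled with 2-pyridinecarboxaldehydes, which leave roughly a quarter to two-thirds of it doubly labeled even after dialysis. This student's protein never meets those reagents, however. Translation puts one encoded tag on each full-length chain, so f₁ = 1, f₂ = 0 and T = P. She should use one mole of cytochrome per mole of tag.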